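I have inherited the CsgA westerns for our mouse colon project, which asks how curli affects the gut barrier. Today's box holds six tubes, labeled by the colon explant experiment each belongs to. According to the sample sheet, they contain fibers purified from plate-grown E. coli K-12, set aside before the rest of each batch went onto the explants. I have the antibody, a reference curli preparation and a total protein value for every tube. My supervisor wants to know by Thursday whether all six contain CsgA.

I will give each aliquot one formic acid treatment, because SDS alone will not break curli into subunits that can enter the gel. That means dispersing equal amounts of protein in 90% formic acid in the hood, drying them in acid-compatible equipment, dissolving the residue in SDS sample buffer and loading promptly. The reference gets the same handling.

The colon labels made me consider whether I need more. Curli within intestinal tissue can stay in the well after one treatment, and then it takes repeated acid, freezing and lyophilization, normally three rounds, plus a transfer that includes the wells. But these fibers came from plates and were set aside before anything touched an explant. There is no tissue in the tubes, so the routine preparation fits, and extra rounds would only cost me days.

I will run a 12% gel and look for monomer at about 15–17 kDa, possibly with some dimer. Each tube with a band matching the reference can be reported as containing CsgA, and Thursday is realistic.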